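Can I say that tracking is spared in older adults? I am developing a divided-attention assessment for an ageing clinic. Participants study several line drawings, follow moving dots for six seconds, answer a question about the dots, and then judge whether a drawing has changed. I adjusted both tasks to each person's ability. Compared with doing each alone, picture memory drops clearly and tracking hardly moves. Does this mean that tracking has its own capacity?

Best answer: You cannot tell yet, because your schedule treats the tasks unequally. The pictures have to survive the entire tracking episode, which people may prioritise. Memory can then absorb the loss even if capacity is shared. Calibration does not prevent this, and neither does asking about tracking first.

Rebuild the trial so that the pictures and target rings appear together, long enough to encode both. Replace the pictures with blank placeholders and remove the rings while the dots move. When the motion stops, show the test pictures and one ringed dot simultaneously. Only then reveal which single question to answer, chosen at random. This also stops one response from disturbing another.

Use the same displays for single-task blocks, keeping accuracy near 75%. For each person and task, calculate logit(single accuracy) minus logit(dual accuracy), where logit(p) = ln[p/(1−p)]. Two reliably positive costs indicate mutual interference, although the competition could arise during encoding.

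The evidence for this arrangement is limited, so pilot it with your age group and check whether individuals follow the average.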